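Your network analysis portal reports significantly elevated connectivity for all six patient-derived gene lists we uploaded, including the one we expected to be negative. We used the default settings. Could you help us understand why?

The likeliest explanation is that the random comparison sets aren't well matched to your lists, though I can't confirm that without seeing the run. Patient-derived genes tend to be well expressed and well studied, so they have more recorded interactions than genes drawn from the whole genome, and almost any such list can look significant.

The quickest check is to upload ten or so random lists of the same size, drawn from the genes your assay could have detected. If most are significant, the comparison is at fault. Rerun with those detectable genes as the background and with degree-matched randomization, if those options are offered. Otherwise, export the network and compare each list with 10,000 degree-matched sets.

If the random lists behave, check whether the run added neighboring proteins, which inflates connectivity because they are chosen for their links to your genes. Set additions to zero. Also restrict the edges to experimental interactions, since text mining links genes merely mentioned together.

Should the negative list remain significant, look at which genes supply its edges. A cluster of ribosomal, mitochondrial or immune genes can be truly connected yet reflect sample composition or handling, especially if it recurs in all six lists. Rerun without it and compare observed-to-expected edge ratios, because long lists can give tiny p-values for slight enrichment. Some functions are densely connected regardless of disease, which degree matching doesn't correct, so you can also compare each list with non-disease sets that have the same mix of Gene Ontology processes. If those are just as connected, the lists' functional makeup could explain the result.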